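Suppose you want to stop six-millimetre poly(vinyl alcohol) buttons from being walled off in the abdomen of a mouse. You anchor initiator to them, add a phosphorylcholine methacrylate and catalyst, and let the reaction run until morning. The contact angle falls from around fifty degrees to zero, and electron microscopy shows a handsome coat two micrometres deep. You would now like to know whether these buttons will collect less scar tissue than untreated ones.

The detail to notice is that you can see the coat at all. A brush of the length we want is only a few nanometres deep and shows no distinct layer in such a cross-section. Growth to micrometres can roughen the gel, and that roughness probably overwhelms the benefit of hydration. Your perfectly wetting buttons could develop capsules several times thicker than untreated ones.

So make them again, and this time dissolve sacrificial initiator in the bath. Chain length is roughly conversion multiplied by the ratio of monomer to free initiator. With 500 mM monomer and 50 mM 2-hydroxyethyl 2-bromoisobutyrate, you approach ten units at high conversion.

The contact angle will hardly change, so look for surface phosphorus to prove that grafting happened. Then use an optical profilometer to confirm that the buttons are no rougher than bare gel. A surface like that can escape encapsulation altogether. Bear in mind that the animal evidence is limited and roughness has not been isolated as the cause, so implant bare controls and compare the capsules yourself.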